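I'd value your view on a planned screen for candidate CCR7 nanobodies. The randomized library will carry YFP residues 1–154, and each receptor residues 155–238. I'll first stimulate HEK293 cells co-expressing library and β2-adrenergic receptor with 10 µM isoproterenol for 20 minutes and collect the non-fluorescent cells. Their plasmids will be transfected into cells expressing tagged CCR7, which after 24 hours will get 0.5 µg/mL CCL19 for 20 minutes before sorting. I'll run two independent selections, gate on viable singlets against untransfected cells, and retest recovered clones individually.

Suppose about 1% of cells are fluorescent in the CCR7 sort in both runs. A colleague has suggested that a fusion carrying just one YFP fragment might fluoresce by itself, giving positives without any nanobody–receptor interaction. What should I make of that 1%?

Could either half glow alone? Residues 155–238 contain no chromophore. Residues 1–154 include the three amino acids that form it, but lack several strands of the barrel needed for it to mature and fluoresce. Fusing either to a nanobody or receptor doesn't supply what is missing. Besides, if the receptor's half were fluorescent, nearly every cell expressing it would be positive, and fluorescent library members would have been depleted when you kept only the dark cells. I'd let that suggestion go.

With viable singlets gated above the untransfected background, the signal should mean that the two halves have joined. Some joining will come from chance encounters at high expression, which your individual retests are there to sort out. Cells also take up several plasmids, so the percentage isn't the frequency of binders, and complexes accumulate over the preceding 24 hours, so positives needn't depend on CCL19.

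I'd treat that 1% as a reproducible population with reconstituted YFP, containing your candidate CCR7 binders. Collect it and retest the clones as planned.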